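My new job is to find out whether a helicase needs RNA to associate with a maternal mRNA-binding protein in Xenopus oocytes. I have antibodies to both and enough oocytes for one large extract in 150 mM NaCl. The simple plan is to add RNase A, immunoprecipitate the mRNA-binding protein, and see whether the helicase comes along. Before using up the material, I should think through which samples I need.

A surviving band wouldn't settle this. Some partners of overexpressed human CERKL tolerate RNase or high salt separately, yet come off when given both. I don't know whether oocyte particles act that way, so I need to check.

I'll make pairs at 150, 450 and 600 mM NaCl, then digest one of each with 100 µg/mL RNase A while its companion gets buffer. If helicase per unit of precipitated bait drops only in the salty digests, I'll record RNA dependence at high salt. The extract gets divided six ways.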